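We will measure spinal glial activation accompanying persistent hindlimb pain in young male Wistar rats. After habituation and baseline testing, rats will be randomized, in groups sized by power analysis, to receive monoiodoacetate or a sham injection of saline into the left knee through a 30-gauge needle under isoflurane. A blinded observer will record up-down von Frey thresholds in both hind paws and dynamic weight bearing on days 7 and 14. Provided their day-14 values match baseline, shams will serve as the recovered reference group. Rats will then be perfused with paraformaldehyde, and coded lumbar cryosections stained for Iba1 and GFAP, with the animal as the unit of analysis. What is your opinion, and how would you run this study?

Much depends on whether a saline-injected knee provides a quiet spinal reference. Normal behaviour does not always mean normal glia, because microglial and astrocytic changes can outlast hypersensitivity after tissue injury. That would matter for a sham involving an incision, muscle retraction or an opened joint capsule. Here the sham is a single 30-gauge puncture with saline, which should cause only brief irritation and is unlikely to leave appreciable glial activation two weeks later. Both groups also share the puncture and anaesthesia, so the comparison isolates the effect of monoiodoacetate without needing a naive group.

The animals suit the method. Monoiodoacetate damages cartilage by inhibiting chondrocyte glycolysis, and the rat knee is large enough for reliable injection. Young males will grow over the fortnight, which could shift raw limb loads and withdrawal thresholds. However, concurrent shams age alongside them, and weight bearing is normally expressed as a proportion. The requirement that shams match baseline is therefore a reasonable check on the group.

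Timing and readouts also hold up. Early pain in this model is largely inflammatory, but by day 14 joint damage and persistent pain are expected at usual doses. Paw von Frey testing measures sensitivity away from the knee, while weight bearing captures reluctance to load the limb. Astrocytes may respond later than microglia, so unchanged GFAP would describe that day only. Both markers stain well in perfused rat cord, and increases would indicate glial reactivity accompanying pain, which is all the aim claims.

None of these concerns is strong enough to justify altering the design. The risk that residual sham effects conceal a meaningful difference appears low, and the study can go ahead as planned with reasonable confidence.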